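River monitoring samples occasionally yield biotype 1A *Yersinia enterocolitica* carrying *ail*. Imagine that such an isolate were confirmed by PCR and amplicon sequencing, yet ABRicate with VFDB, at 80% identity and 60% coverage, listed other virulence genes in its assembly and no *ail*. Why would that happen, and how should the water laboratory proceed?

1. Treat the negative as undetermined. This screen misses *ail* throughout collections of biotype 2/3, 4 and 5 carriers while finding other genes, and 1A could be affected too. Nobody has pinned down why; a divergent reference or an indexing, naming or output fault could explain it.

2. Trust its negatives only once the unchanged pipeline detects confirmed carriers of your river lineages and clears a non-carrier, because other hits validate nothing about *ail*.

3. Until then, annotate with Bakta and extract the gene, since this recovers missed carriers under either explanation.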